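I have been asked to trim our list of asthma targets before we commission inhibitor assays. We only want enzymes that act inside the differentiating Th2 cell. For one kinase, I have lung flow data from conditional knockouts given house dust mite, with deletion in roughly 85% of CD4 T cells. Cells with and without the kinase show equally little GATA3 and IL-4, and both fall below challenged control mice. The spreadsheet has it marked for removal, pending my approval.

I cannot drop it yet. Th2 cells supply their own inducing IL-4, so the undeleted minority may be failing because the deleted majority provides too little. That could hide an intrinsic requirement.

I will request chimeras made with equal amounts of congenically marked wild-type and mutant marrow, raising competent cells to nearly 60%. After at least eight weeks, we will challenge and compare donors within each mouse. If mutant cells lag beside responding controls, the kinase stays. If both respond normally, it goes. If both fail, we lower the mutant share.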